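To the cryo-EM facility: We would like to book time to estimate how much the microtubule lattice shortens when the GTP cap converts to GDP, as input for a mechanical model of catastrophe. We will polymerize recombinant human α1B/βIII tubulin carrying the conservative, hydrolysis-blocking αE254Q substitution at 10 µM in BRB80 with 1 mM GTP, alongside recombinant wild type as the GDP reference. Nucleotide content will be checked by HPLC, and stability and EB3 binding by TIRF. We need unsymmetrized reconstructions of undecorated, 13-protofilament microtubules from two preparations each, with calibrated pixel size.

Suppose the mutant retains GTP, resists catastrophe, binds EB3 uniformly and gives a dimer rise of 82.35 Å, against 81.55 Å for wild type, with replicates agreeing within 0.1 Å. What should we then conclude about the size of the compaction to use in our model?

The difference is 0.80 Å per dimer, about 1%, and I would trust it as a measurement. Replicate agreement makes noise unlikely, calibration takes care of magnification, and undecorated, unsymmetrized, 13-protofilament maps exclude effects of binding partners, seam averaging and protofilament number. HPLC would also rule out a rise diluted by partial hydrolysis. With the sites already full of GTP, I would not expect extra nucleotide to expand the lattice further.

My difficulty is whether a permanently GTP-bound mutant has the spacing of a wild-type cap that lasts only seconds. Residue 254 sits at the longitudinal interface between dimers, the very contact whose closure you are measuring. Glutamine preserves the size of glutamate but removes its charge beside the phosphates and magnesium. That could shift the spacing independently of hydrolysis, and it would do so identically in both preparations.

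Do the TIRF results exclude this? Resistance to catastrophe does not, because retained GTP could stabilize a partly compacted lattice. Nor should EB3 binding keep increasing with expansion. EB3 senses twist and nucleotide state as well as spacing, and it favours the fairly compact GTPγS lattice over the expanded GMPCPP one. At high EB3 concentrations, even lattices with quite different affinities would look uniformly coated. A fully expanded mutant and a partly compacted one could therefore both pass your checks.

The distinction matters because elastic energy scales with the square of the length change. If the native change were nearer 2 Å, roughly the GMPCPP to GDP difference, using 0.8 Å would understate the stored energy about sixfold at fixed stiffness. GMPCPP is also an imperfect mimic, so I cannot simply prefer its value or treat yours as a strict lower bound.

I would conclude with confidence that E254Q is 0.8 Å longer per dimer than GDP wild type, while the native compaction remains undetermined. Treat 0.8 Å as one provisional case, and run the model from near zero to about 2.5 Å. In the same booking, add a different hydrolysis-blocking substitution, such as E254A. Agreement would support narrowing that range, whereas disagreement would show that the side chain is helping to set the number.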